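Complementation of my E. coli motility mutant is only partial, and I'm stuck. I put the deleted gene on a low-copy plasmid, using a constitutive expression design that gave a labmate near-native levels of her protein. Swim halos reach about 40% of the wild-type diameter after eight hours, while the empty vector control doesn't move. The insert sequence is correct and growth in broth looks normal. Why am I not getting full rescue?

My best bet is that your protein is being made at the wrong level. A design that gave native levels of your labmate's protein needn't do so for yours, because translation depends on how the ribosome binding site folds with each coding sequence, and the two native levels may be quite different. Flagellar and chemotaxis proteins are sensitive to stoichiometry, so either too little or too much can shrink halos without affecting growth.

The quickest test is to put your plasmid and the empty vector into the wild type. If your plasmid reduces swimming, suspect excess. If it doesn't, too little is more likely, although this isn't conclusive. Use wild type with empty vector on the same antibiotic plate as your benchmark, since selection alone can slow spreading.

Then titrate the gene from an IPTG-inducible promoter with lacIq, trying 0, 5, 10, 25, 50, 100 and 500 µM in fresh tryptone plates with 0.25 to 0.3% agar at 30 °C, in triplicate. Leave out glucose, which represses flagellar genes. If you want to stay constitutive, screen a dozen or two ribosome binding site variants spanning weaker and stronger expression. If her design sets the level with an alternative start codon, even GTG or TTG, its strength may differ severalfold on your gene, so try ATG and its nine single-base variants, or randomize the codon to NNN and screen about 100 colonies. Pick variants from ordinary plates, because picking from a halo's edge also selects chromosomal mutants that swim faster.

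If no level rescues fully, the next suspect is a polar effect of the deletion, as most motility genes sit in operons. Remove any remaining resistance cassette, check that the deletion spared the next gene's ribosome binding site, and try supplying the downstream genes too. Also make sure your wild type is the mutant's direct parent, because K-12 stocks differ considerably in motility, often through insertions upstream of flhDC.

The fallback is to express the gene from its own promoter, which restores its timing in the flagellar cascade, or to repair the native locus. If even the repaired strain swims poorly, there is a second mutation, and you should remake the deletion in a fresh motile parent.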